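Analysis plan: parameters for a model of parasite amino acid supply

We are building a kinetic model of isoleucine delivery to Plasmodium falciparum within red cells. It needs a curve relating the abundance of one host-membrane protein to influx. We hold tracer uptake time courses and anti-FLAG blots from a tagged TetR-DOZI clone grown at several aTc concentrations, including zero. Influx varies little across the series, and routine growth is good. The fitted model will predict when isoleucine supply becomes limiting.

The curve will be anchored to the unmodified parent. Setting the highest aTc condition to 100% would assume that the clone is normal there, although incomplete translation, tagging or selection may have lowered influx throughout the series. The model would then wrongly treat normal protein levels as unnecessary.

1. We will culture the clone without blasticidin S for about four weeks, since this drug can suppress permeability. Parent and clone will then be assayed together at matched stages, each with and without aTc.

2. Activity, P, will be recorded as initial isoleucine uptake per infected cell, without rescaling.

3. We will calculate B = P(clone, +aTc)/P(parent, +aTc) first, followed by W = P(clone, −aTc)/P(clone, +aTc). If aTc does not alter the parent, B × W gives the fraction of normal influx left after depletion. We will report all three with confidence intervals and carry that uncertainty into the model.

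4. Abundance will be measured relative to the parent with an antibody against the native protein, because the parent has no FLAG signal.

5. If B is near one, the existing normalisation is acceptable. If W is also near one, we will retain sufficient residual protein, redundancy and non-involvement as alternatives. Low B with W near one will be recorded as an impaired clone showing no detectable further loss, and we will not extend its flat curve to parental abundance.

6. Before attributing low B to abundance, we will examine independent clones, a tag-only line and a wider aTc titration. Failure of extra aTc to restore influx will be inconclusive, since toxicity can limit the dose.

7. A flat response will be resolved with a knockout, inducible if needed. We will check paralogue transcripts, which can rise during prolonged knockdown. If an allele-specific inhibitor exists, continued sensitivity after depletion will indicate that residual protein still contributes.

Growth in rich medium will not count as evidence of normal influx. We will test predictions against parent and clone grown at more physiological levels, about 11 μM isoleucine and 3 μM hypoxanthine.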